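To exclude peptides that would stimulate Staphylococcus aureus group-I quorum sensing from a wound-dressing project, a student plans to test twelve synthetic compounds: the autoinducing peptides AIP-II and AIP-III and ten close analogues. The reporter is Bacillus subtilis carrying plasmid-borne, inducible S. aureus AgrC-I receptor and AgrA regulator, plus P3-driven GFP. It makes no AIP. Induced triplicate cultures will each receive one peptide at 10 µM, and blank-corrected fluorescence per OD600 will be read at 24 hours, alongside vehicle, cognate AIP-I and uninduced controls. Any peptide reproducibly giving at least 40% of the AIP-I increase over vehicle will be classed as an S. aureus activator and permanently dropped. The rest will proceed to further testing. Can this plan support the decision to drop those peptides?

Permanent exclusion requires that a positive in this reporter predict activation in S. aureus. Vehicle and uninduced controls cover background expression, OD normalization accounts for biomass, and triplicates address noise. The remaining issue is whether 40% of the AIP-I signal represents substantial agonism.

AgrC-I responds to AIP-I at roughly tens of nanomolar, so 10 µM is hundreds of times higher, and even modestly binding analogues could fill the receptor. A high dose is defensible for a dressing, but the output then depends on how strongly each occupied receptor signals and how much the cell amplifies that signal.

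Here both AgrC and AgrA are induced from plasmids, in a foreign membrane and without native regulation. If they are in excess, a small fraction of full kinase activity can saturate P3. Stable GFP accumulating for 24 hours can compress differences further, because the AIP-I culture plateaus while weaker responses catch up. For illustration, if output is half-maximal at 5% of full receptor activity, a peptide with only 4% of AIP-I's efficacy gives about 47% of its signal and is dropped.

That risk matters for these particular compounds. AIP-II and AIP-III bind AgrC-I but normally inhibit group-I signalling, and their analogues may do likewise. In S. aureus making its own AIP-I, a very weak agonist would displace a strong one and reduce quorum sensing. In a reporter making no AIP, that competition is absent, so the same peptide could score as an activator. The error would be reproducible, with every planned control behaving correctly, and could remove useful inhibitors.

The plan therefore cannot support permanent exclusion. Reporter positives should be treated as provisional and retested across a concentration range in an agr-intact group-I S. aureus P3 reporter, read through the onset of quorum sensing. Only peptides that advance or increase activation relative to vehicle there should be dropped.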